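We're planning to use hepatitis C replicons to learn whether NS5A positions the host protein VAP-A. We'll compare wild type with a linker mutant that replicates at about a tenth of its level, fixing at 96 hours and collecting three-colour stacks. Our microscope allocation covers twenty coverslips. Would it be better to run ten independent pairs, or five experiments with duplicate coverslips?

Best answer: Before dividing up the slots, notice that your groups differ in two ways at once, namely which part is altered and how well the whole thing works. Repetition makes a difference more precise without revealing which of those produced it.

VAP-A might be distributed differently simply because there is less viral machinery to recruit it. Either schedule could then give a convincing statistic for a positioning function that the linker doesn't possess.

Moving everything to plasmids wouldn't resolve this. Some NS5A mutants cluster from plasmids but not in replicons, and accounts conflict over whether S225A, which clusters during replication, does so without it. Use plasmids as an extra test and verify either outcome in replicating cells. The picture varies from lab to lab, and whether VAP-A is affected is something you'll have to check.

I'd run four independent experiments of five coverslips: wild type, your mutant, two domain II mutants also down about tenfold, and a polymerase-dead background control. Each time, confirm in parallel wells that the three impaired replicons match in viral protein and in 96-hour luciferase divided by the four-hour value. Score position and abundance separately, summarise per cell, and compare across experiments. Attribute a VAP-A shift to more than low replication only if your mutant shows it and both domain II controls resemble wild type.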